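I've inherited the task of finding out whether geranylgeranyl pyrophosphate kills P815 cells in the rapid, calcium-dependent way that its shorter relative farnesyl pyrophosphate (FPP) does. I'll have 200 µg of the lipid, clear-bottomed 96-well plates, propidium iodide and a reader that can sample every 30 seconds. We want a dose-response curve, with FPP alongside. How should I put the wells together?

I need to supply a strongly anionic compound and a divalent cation to the same cells. Pairs like that often make poorly soluble salts. If they meet too early, the ingredient that permits the response can also strip out the one that provokes it.

FPP can precipitate in calcium buffers, and my lipid has the same pyrophosphate head, so I suspect it will too. If I simply used a complete buffer, I might call it inactive, or rank the two lipids by solubility while believing I had ranked their activity.

For FPP, the answer is to let the cells have the lipid before the calcium. They respond at 9–12 µg/mL in saline with delayed calcium, against 30–60 in Tyrode's. Less precipitation is the likely reason, but it isn't established, and those doses needn't hold for a relative.

I'll wash twice in calcium-free PBS and plate 100,000 cells in 80 µL of 0.9% NaCl with dye. After a baseline, I'll add 20 µL of 5× lipid in saline, for final doses of 6, 9, 12, 18 and 30 µg/mL. Exactly 10 minutes later, each well gets 2 µL of 100 mM CaCl₂, giving about 2 mM, and I'll read for an hour. The pilot will also have lipid-only, calcium-only and reversed-order wells in the same saline, all inspected for particles.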